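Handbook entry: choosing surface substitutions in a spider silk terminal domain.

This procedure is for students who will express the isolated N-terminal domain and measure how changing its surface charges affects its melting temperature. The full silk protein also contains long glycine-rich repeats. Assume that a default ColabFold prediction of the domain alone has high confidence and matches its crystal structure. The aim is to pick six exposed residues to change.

1. Confirm that the modelled sequence matches the construct. The question concerns only the isolated terminal domain, so leaving out the repeats cannot change the answer.

2. Keep the default MMseqs2 search. It causes trouble in glycine-rich silk repeats, which it leaves almost unaligned and AlphaFold2 then draws as coil. Projects on those repeats should rerun with Jackhmmer before dismissing them as disordered, and treat any resulting fold as a hypothesis. This construct contains none of them.

3. Superimpose the model on the crystal structure and inspect the side chains of interest. The agreement provides experimental support for the fold, which a deeper alignment alone could not provide.

4. Calculate solvent accessibility and list the exposed charged residues. Note any salt bridges or subunit contacts, since these will matter when you interpret the melting curves.

5. Record the domain boundaries, search method, alignment depth and pLDDT, so that readers can see which part of the protein the conclusions cover.

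6. Choose the six residues from the existing model and proceed to cloning.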